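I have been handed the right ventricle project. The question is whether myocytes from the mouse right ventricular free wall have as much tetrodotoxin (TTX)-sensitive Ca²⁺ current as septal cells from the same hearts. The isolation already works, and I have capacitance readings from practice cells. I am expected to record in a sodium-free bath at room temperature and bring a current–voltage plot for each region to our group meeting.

What else will TTX block under these conditions? It removes everything passing through Na⁺ channels, including ions leaving the cell. A standard pipette supplies abundant Cs⁺, which permeates slightly, against only 2 mM external Ca²⁺. My difference trace would be Ca²⁺ influx plus Cs⁺ efflux, and a region with modest influx could appear to have none. K⁺ has the same fault. The decision that matters most is therefore to put impermeant N-methyl-D-glucamine (NMDG⁺) in the pipette.

1. I will prepare 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA. Reaching pH 7.3 takes nearly equimolar HCl, and I will correct overshoot with Tris base. No salt or titrant may introduce Cs⁺, K⁺ or Na⁺. I will measure osmolality and set it just below the bath's.

2. My bath will contain 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, at pH 7.4 with HCl. Both regions get the same solutions.

3. After dialysis, I will hold at −100 mV and step from −90 to −25 mV in 5 mV increments, limiting L-type overlap.

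4. I will repeat in at least 10 µM TTX and calculate (control − TTX)/capacitance at every voltage.

5. Before averaging, I will look at each cell. Outward difference current or a negative reversal potential would make me dialyse longer and check stability.

6. I will confirm that the inward current vanishes when I hold at −50 mV and persists in 100 µM Ni²⁺ and 1 µM verapamil.

Those checks matter because the approach rests on a few mouse septal and apical recordings, and I am extending it to the right ventricle. I will present the complete curves, remembering that unequal currents alone would not establish different channel composition.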